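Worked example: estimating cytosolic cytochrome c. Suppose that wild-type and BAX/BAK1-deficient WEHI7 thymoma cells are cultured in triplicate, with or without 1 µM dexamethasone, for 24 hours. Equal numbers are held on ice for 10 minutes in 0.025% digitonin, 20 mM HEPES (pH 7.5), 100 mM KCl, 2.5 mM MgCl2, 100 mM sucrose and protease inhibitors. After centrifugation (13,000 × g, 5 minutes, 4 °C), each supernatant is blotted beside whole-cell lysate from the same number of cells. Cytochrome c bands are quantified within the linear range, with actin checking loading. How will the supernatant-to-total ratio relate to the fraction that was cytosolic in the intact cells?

I need the supernatant to collect cytosolic cytochrome c while leaving the mitochondrial pool behind, so I first wonder about mitochondrial carryover. Digitonin permeabilises cells without the shearing that fragments organelles, and the mitochondria mostly remain within cell ghosts. Five minutes at 13,000 × g pellets both ghosts and free mitochondria. A misleading signal would require a sizeable part of that pellet to be transferred, which is unlikely with ordinary pipetting.

Could the extraction itself shift the pools? At 0.025%, briefly and on ice, digitonin favours the cholesterol-rich plasma membrane over the cholesterol-poor mitochondrial outer membrane. Appreciable damage would show up as soluble cytochrome c in untreated and BAX/BAK1-deficient cells. Meanwhile, ten minutes is ample for a 12 kDa protein to diffuse out, and 100 mM KCl limits its electrostatic sticking to membranes.

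I also consider wild-type cells that have ruptured by 24 hours and lost cytochrome c to the medium. That protein is absent from both lanes, so extensive rupture would make the ratio understate cumulative release, although it would still describe the protein remaining in the harvested cells.

I therefore expect the supernatant-to-total ratio to approximate the fraction that was cytosolic at harvest, given equal cell equivalents and linear detection. It should be low in untreated cells, rise clearly in dexamethasone-treated wild-type cells, and stay low without BAX and BAK1. I would compare actin among like fractions, since some filamentous actin stays in the pellet.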